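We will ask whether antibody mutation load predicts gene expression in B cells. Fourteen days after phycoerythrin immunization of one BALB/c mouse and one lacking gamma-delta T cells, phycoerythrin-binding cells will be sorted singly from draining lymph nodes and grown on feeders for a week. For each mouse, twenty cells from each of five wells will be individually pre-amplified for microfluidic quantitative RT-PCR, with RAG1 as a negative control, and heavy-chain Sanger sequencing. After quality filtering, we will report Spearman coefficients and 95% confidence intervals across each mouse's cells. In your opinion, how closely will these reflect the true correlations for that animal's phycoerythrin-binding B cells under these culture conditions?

The coefficients will be unreliable guides to the true correlations, and the confidence intervals will be much too narrow. Each mouse contributes up to 100 measured cells, but only five independently sampled B cells.

Because the cells are sorted singly before culture, each well contains the descendants of one founder. Its twenty cells inherit that founder's heavy-chain mutations, and ordinary feeder cultures add few or none. Mutation load will therefore take about five values per mouse, or fewer if some founders tie. Sister cells also share a well and a differentiation history, so their expression will tend to be similar for reasons unrelated to mutation load.

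The correlation across cells is thus essentially a comparison of five clones. If the most mutated founder happens to produce a well rich in plasmablasts, many genes will appear to track mutation load, and another five founders could reverse the sign. Treating 100 cells as independent gives an interval of roughly plus or minus 0.2 around a weak correlation. With five independent points, the interval would cover most of the possible range. Measuring more sisters improves the estimate for each clone but adds no new founders, and neither the RAG1 control nor quality filtering addresses this.

The same effort would be much better spent on one cell from each of about 100 wells per mouse, or two cells from each of 50, analysed with the well as the sampling unit. That would give a useful estimate for each animal's cells that grow under these conditions. If only five wells are available, plot the five clone summaries and present them as exploratory, without cell-level confidence intervals.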